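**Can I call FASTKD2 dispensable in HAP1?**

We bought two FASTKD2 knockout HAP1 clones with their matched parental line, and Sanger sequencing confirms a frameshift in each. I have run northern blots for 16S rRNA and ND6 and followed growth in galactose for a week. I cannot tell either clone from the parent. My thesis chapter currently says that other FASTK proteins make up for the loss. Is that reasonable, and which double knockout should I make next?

**Best answer**

Test your parental cells for FASTKD2 and its five relatives before making anything else. Some wild-type HAP1 stocks have no detectable FASTKD2 mRNA or protein. A frameshift in a silent gene should change nothing, however many clones you test, and sequencing cannot tell you whether the gene was active. Other laboratories' HAP1 cells do appear to express it, and nobody knows which state is more common, so only your stock can settle this.

1. Run RT-PCR and immunoblots for FASTK and FASTKD1 through FASTKD5 beside lines that express them. For FASTKD2, use 143B. Load mitochondria-enriched fractions as well as total lysate, and probe a mitochondrial loading control. A clear signal in 143B with none in well-loaded HAP1 lanes supports absence. If both are blank, fix the assay.

2. If FASTKD2 is absent, drop the compensation claim. Make the knockout in an expressing line, or compare HAP1 given FASTKD2 with HAP1 given empty vector.

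3. Report any missing member and confine compensation claims to those present. In a stock without FASTKD2, knocking out one relative already leaves two missing. To separate their effects, restore the absent protein in both parent and knockout, or use a line that makes both. A milder knockout effect after restoration points to compensation.

4. Reprobe the edited clones for the whole family and for processing factors such as MRPP1 and ELAC2. These proteins may fall or rise after a knockout, so also check that rescue brings them back to parental levels.

5. If you go on to doubles, compare them with each single knockout, scoring precursor and mature RNA for each transcript. The relatives need not push in the same direction.

6. Assay mitochondrial translation before treating any RNA decrease as lost function.

If the parent makes all six and the other five stay unchanged, you can interpret your clones as straightforward FASTKD2 knockouts.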